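A control with an effect of its own can shrink the difference I'm looking for, or even reverse it. Two cases from today's reading show this.

In rats, injected vancomycin is meant to spare gut bacteria and so provide a baseline for oral dosing. Yet it lowers bacteria-related blood metabolites too, possibly by reaching the intestine in bile. Subtracting it can understate the bacterial contribution.

Fluorescent tension sensors glow for longer when pulled. A version missing one anchor should feel no force, but in tissue it can outlast the intact sensor, possibly through altered shape. Subtraction then implies negative tension. Both controls are assumed neutral because of how they were designed.

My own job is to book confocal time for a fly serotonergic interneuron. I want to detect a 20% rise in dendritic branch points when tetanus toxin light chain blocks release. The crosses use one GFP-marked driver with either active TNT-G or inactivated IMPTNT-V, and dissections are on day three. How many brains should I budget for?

That depends on the gap between groups, and IMPTNT-V is my injected rat or unanchored sensor. I have no reason to expect the sensor's reversal, but shrinkage is costly enough. If my control moved a quarter as far as TNT-G, I'd need nearly 1.8 times as many brains to detect what remained.

IMPTNT-V can slightly alter branching, perhaps through residual activity, and there's no standard correction. I'll add a reporter-only cross in the same background and pilot all three genotypes. Then I'll size the groups from that variance, for a 20% rise over reporter-only. I'll report each toxin line against that baseline and against the other, with confidence intervals. If hours run short, I'll image fewer regions and keep both controls.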